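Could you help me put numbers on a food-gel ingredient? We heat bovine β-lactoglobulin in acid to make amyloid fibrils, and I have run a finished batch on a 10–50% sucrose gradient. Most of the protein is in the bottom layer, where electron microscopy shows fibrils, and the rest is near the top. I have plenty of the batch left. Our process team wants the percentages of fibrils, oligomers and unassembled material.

Measure fibrils by pelleting first, then run the supernatant on your gradient. Dense oligomers can share the bottom layer with fibrils yet stay suspended during a short spin in plain buffer. Micrographs cannot divide that layer's mass. The evidence comes mainly from one synuclein variant, so validate the spin for your protein with preformed fibrils.

1. Resuspend without sonicating and reserve an unspun portion.
2. Spin in sucrose-free reaction buffer at 100,000g for 30 minutes. Determine s, supernatant concentration divided by total concentration, by HPLC. Include the peptides released by acid heating.
3. Immediately run the supernatant on the gradient at 113,000g for 4 hours, alongside unspun batch, monomer and fibril controls.
4. Quantify all fractions, correct for volume and check recovery. Call the share in the monomer control's zone m.

Fibrils are 100(1 − s)%, oligomers are 100s(1 − m)%, and unassembled material is 100sm%, which may include small or unstable oligomers.

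Confirm by microscopy that the pellet is fibrillar. If fibrils remain in the supernatant gradient's bottom fraction, lengthen the first spin.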